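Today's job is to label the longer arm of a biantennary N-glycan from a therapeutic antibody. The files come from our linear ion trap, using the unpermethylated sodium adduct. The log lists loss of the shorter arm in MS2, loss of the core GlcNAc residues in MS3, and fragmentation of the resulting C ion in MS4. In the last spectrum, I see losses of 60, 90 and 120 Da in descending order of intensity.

Could the preparation of this ion have inflated its 90 Da loss? That happens when the final cut takes the 3-arm off the branching mannose, leaving a 1→6 ion that reads about 4:6:1. According to the log, however, the core came off last. The standard comparison therefore applies.

I will scale the 60 Da loss to 5 and look for 3.5±1 at 90 Da and 1±0.5 at 120 Da. The descending order already agrees, whereas 1→3 would need fivefold dominance at 90. If the intensities fit, I will label the 6-arm as longer, without claiming to exclude a minor isomer.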